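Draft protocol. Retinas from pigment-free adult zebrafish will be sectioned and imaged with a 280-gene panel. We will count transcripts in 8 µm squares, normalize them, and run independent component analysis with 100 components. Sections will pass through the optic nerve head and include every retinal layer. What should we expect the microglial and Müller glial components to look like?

Comments. Melanin obscuring the signal is the familiar concern in eyes, but these fish lack it.

Notice instead that a limited set of measurements is being spread over tiny compartments. When compartments rarely hold several members of a group, a search for shared variation can return the members separately.

That probably explains the one-gene components seen with cell-sized bins in mouse brain, where 40 µm bins preserve multigene signatures even for scattered cells. I suspect your glia will likewise splinter into apparent subtypes, although densely packed retina may have a different limit. To find out:

1. Add grids of 20, 30, 40, 60 and 90 µm.
2. In each component, count genes with loadings at least three standard deviations from the mean.
3. Locate the width below which single-gene components proliferate.
4. Choose one safely above it that still resolves the layers you need, and check that both glial types carry several coherent markers.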